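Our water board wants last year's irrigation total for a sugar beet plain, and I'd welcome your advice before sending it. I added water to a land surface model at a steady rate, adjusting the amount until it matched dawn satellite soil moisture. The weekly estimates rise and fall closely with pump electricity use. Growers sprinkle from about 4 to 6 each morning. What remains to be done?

Your readings come from a thin surface layer that is soaked each morning and then drains and dries. Your model instead receives an endless drizzle, which can leave it drier even in the daily mean, probably through greater evaporation. The fit makes up the difference with water. As little as 0.01 cm³/cm³ can be worth 20% or more of the total, so yours could be around one and a half times the truth. Tracking electricity use cannot rule that out, because correlation ignores scale.

Start by checking your own setup, as this behavior has not been found everywhere. Simulate a known amount delivered from 4 to 6 a.m., sample it at the satellite times, and retrieve it with both steady and morning application. Compare each seasonal sum with what you put in.

Next, refit the real observations with all irrigation confined to those two hours, using windows of 16–24 days and keeping rain out of the reported amount. Check for moisture offsets over similar unirrigated land. Finally, repeat with other plausible morning hours, and send the board the revised total with that spread.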